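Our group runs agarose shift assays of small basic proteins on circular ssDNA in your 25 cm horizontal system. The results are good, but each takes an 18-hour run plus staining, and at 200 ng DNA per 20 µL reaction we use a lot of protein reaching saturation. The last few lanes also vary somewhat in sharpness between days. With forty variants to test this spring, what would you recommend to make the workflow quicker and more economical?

I would move the screen to a mini gel and scale down the reactions, keeping the 25 cm system for final figures and subtle shifts.

1. Try a 7 to 10 cm gel, 3 to 4 mm thick, with your current agarose percentage and buffer. Start at 4 to 5 V/cm of electrode spacing for 1 to 2 hours, keeping it cool.
2. Use 20 to 25 ng DNA in 10 µL with narrow wells, and post-stain with SYBR Gold for 30 minutes. Tight binders will need up to tenfold less protein. Weaker ones will save less, in which case 50 ng in 5 µL preserves your present concentrations and still saves fourfold. Use low-binding tubes.
3. Screen each variant at four or five concentrations around the wild-type midpoint, with free DNA and a wild-type reference on every gel. Reserve full titrations for variants that differ.
4. Level the casting tray, keep buffer depth and incubation time constant, and avoid the outermost lanes. Load one titration in reverse: blurring that follows the high-protein samples suggests aggregation near saturation, while blurring that stays put points to the gel or tank. Diluting DNA and protein together should reduce aggregation.

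Validate the format first with wild type and one weak binder. If your proteins compact ssDNA circles as HIV-1 nucleocapsid does, complexes can run ahead of free DNA in dilute reactions, so check that the mini gel resolves shifts in either direction. If resolution suffers, use two or three combs in the large gel and shorten the run to suit.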